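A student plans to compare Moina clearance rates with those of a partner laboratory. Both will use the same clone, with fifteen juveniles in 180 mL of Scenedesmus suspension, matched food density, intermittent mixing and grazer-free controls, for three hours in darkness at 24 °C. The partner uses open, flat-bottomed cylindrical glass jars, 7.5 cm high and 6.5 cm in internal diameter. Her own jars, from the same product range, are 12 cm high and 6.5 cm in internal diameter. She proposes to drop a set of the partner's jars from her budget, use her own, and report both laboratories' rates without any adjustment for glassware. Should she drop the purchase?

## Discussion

Clearance rate depends on suspension volume, animal number, time and the decline in algae relative to controls. Glassware matters only if it changes what the animals or algae experience. An internal diameter of 6.5 cm gives a cross section of about 33 square centimetres, so 180 mL stands about 5.4 cm deep in either jar. Settling distance, wetted wall area, swimming space and the surface film available to trap juveniles are therefore the same. Any adsorption or leaching should also match, given the shared product range.

What differs is the dry wall above the water, about 2.1 cm in the partner's jars and 6.6 cm in hers. A taller wall could shade the suspension and alter swimming or algal growth, but the assay runs in darkness. It also shelters the surface from moving air, which could slow gas exchange. Both jars are open, however, and oxygen diffuses through a few centimetres of air far faster than fifteen juveniles can consume it.

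That shelter may reduce evaporation and its associated cooling. Over three hours at 24 °C, water loss should be a very small fraction of the volume, and the grazer-free controls undergo the same concentration change. Any temperature difference should be slight beside ordinary variation between incubators. Mixing could differ if the jars were inverted, since their air spaces differ, but open jars will be stirred or gently swirled, and the liquid has the same shape in both.

None of these routes is likely to produce a detectable difference in feeding. She can confidently drop the purchase, use her own jars and report both sets of rates without a glassware adjustment.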